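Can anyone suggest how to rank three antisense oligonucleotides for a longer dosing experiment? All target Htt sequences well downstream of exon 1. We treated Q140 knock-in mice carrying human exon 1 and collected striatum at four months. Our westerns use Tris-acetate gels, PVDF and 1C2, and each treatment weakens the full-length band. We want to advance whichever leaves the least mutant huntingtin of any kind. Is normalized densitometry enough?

A ranking from those blots could favor an oligonucleotide that leaves exon 1 huntingtin behind. Downstream targeting can spare the incompletely spliced transcript, while your detection may hide its product. At native abundance, 1C2 can miss this fragment despite the expansion, and PVDF may lose it.

Before choosing, sonicate the remaining tissue in RIPA with protease inhibitors. Separate whole lysate on a Tris-glycine gradient, transfer everything including the stack to nitrocellulose, and apply mEM48 at an initial 1:50. Include vehicle-treated mice, wild type to identify IgG background, and an exon 1 transgenic sample with a comparable repeat.

Use the transgenic lane to find the fragment, at about 50 kDa on this gel or about 100 kDa if you keep Tris-acetate. Within the linear range, normalize fragment and full-length signals separately to loading, then compare each with vehicle. Inspect the aggregates too, because soluble signal can fall through aggregation.

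Labs report mixed results with these reagents, so confirm that you can detect the fragment in vehicle-treated tissue before ranking anything.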